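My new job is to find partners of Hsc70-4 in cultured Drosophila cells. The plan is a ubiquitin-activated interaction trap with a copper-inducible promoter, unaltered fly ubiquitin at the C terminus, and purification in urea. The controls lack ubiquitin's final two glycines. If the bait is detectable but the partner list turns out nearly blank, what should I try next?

I notice that we would be attaching something the host already uses to route proteins for disposal. On a carrier that works near the disposal machinery, such a label may be obeyed, removing the very products I want to collect. Seeing some free bait wouldn't exclude that.

In human cells, HSC70 traps with wild-type ubiquitin give virtually no partners, probably through lysine 48 chains and degradation. Yet the closely related HSP70 is spared, so for the fly protein this is only a suspicion. If it holds, I could mistake a large clientele for a tiny one.

My first move will be to rebuild the bait and its control with K48R ubiquitin, which is the better starting design anyway. I could blot both variants with and without brief proteasome inhibition. That diagnostic is untested, but degradation should show as a wild-type ladder that strengthens with inhibitor. The deciding check is whether K48R brings back known partners such as Hop and Hsp90.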